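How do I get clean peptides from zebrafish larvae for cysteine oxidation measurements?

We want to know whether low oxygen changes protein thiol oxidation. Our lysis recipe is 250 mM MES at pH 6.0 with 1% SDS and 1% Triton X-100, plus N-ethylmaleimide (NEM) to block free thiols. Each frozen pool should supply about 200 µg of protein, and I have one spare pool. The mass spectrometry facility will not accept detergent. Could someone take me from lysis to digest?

Use SP3, in which ethanol drives protein onto carboxylate magnetic beads, and load your lysate at pH 6.0 as it is.

Most protocols specify pH 7 or higher, and you might reason that negative beads would repel SDS-coated protein. That reasoning greatly overstates the loss. Expect roughly nine tenths or more to bind. Even albumin, which tolerates plenty of ethanol when folded, is captured that well. Probably ethanol aggregates the denatured chains and loosens their detergent, while concentrated MES screens charge. Raising the pH only weakens your protection against artificial oxidation.

1. Lyse with 100 mM NEM, which is compatible with the cleanup. Leave it out of total-thiol controls.
2. Shear the DNA, since it hinders binding, and incubate for 30 minutes at 55 °C.
3. Mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes.
4. Add 400 µl of absolute ethanol, making about 63%, and shake for five minutes. After two minutes on the magnet, remove and save the liquid.
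5. Rinse the beads twice with 80% ethanol.
6. Digest on the beads in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C. The pair misses fewer cleavages than trypsin alone.
7. Collect the peptides, elute again and pool.

Support for this comes from albumin and mammalian lysates, so try your spare pool first. Multiply the saved liquid's protein concentration by its volume, about 640 µl, and divide by 200 µg to get the unbound fraction. Use a gel or standards containing the same detergents and ethanol. If the answer is well over 10–20%, examine assay background, ethanol fraction, bead amount and shearing before suspecting acidity. Measure peptide yield separately. It can be around half in a sound preparation because washing, digestion and elution also cost material.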